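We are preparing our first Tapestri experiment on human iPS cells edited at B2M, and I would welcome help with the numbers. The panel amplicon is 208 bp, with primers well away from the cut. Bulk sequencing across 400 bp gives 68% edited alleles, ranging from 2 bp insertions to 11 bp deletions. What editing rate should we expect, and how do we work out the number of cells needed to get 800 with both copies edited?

Droplet genotyping reports an allele only if enough of its product is recovered from the individual cell. That can become a problem when deletions longer than about 40 bp reduce a short amplicon to less than roughly 170 bp. Your largest deletion is 11 bp, which leaves 197 bp, within the normal range for a panel. The concern does not apply, so use your bulk rate as it stands and keep your amplicon.

1. Expect about 68% edited alleles. Remember that this is a rate per allele. The percentage of cells with at least one edit will usually be higher.

2. Run your ordinary pilot on the population that you sequenced in bulk. Use the standard filters, typically ten reads and a 20% allele fraction, and include unedited cells to show the background of false calls.

3. Count edited alleles among all called alleles, and confirm that the total and the mix of indels resemble the bulk result. This is routine quality control for a new panel.

4. Record the genotyping rate, which is the fraction of recovered cells with a usable B2M call. Then record the fraction of those cells with both copies edited. Measure this directly, because editing of the two copies is often correlated and squaring 0.68 can mislead.

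5. Divide 800 by the product of those two fractions. For illustration, if half of the genotyped cells were biallelic and 80% of cells were genotyped, you would need 800/(0.50 × 0.80), or 2,000 recovered cells.

6. Convert recovered cells into cells to load using your facility's usual capture efficiency, stay within the recommended loading range, and add your normal margin for variation between runs.

You can then read the wild-type, monoallelic and biallelic calls in the usual way, with the ordinary allowance for random allele dropout.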